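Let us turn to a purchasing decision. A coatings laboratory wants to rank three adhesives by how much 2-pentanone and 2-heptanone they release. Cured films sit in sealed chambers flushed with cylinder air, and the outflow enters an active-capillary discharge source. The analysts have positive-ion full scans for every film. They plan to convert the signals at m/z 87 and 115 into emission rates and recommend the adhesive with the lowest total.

That ranking requires the protonated molecules to survive. In very dry air, protonation can still outweigh NO⁺ addition, but the donor is m/z 29, probably N₂H⁺. It releases roughly 330 kJ/mol, shattering these ketones into collision-like fragments even without collision energy. A heavy emitter could look clean, and both compounds give 45, so that fragment cannot separate them. Bubble three quarters of the inlet flow through water, equilibrate for at least eight minutes, then calibrate and remeasure at constant humidity. Evidence is limited, so confirm with standards that 87 and 115 return before ranking anything.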